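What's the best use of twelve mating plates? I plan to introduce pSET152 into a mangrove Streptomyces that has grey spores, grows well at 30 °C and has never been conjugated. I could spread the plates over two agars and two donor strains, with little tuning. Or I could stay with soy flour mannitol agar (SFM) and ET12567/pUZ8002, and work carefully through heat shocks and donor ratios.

Your second design adjusts details within a setup that nobody has shown to work for this organism. Tuning is informative only when there is some signal to improve. If a fixed ingredient holds the yield at zero, every adjustment reads the same.

SFM can be that ingredient. An isolate may grow on it and give no exconjugants across a range of conditions, though it gives them throughout on casein starch agar. This is unexplained, and how widespread it is remains unclear. You risk twelve blanks and a false reputation for a difficult strain.

Take the first design, because the agar can make the difference between some colonies and none. Cross SFM and casein starch agar, each with 10 mM MgCl₂, with ET12567/pUZ8002 and S17-1. The latter methylates its DNA, but not every isolate objects, and it can give 10 to 30 times more exconjugants. Using 10⁷ and 10⁸ spores makes eight plates, leaving four for plasmid-free donor controls. Hold them all at least ten days, and restreak shiny, nonsporulating latecomers on selective agar without added magnesium or calcium, as they may be true exconjugants.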